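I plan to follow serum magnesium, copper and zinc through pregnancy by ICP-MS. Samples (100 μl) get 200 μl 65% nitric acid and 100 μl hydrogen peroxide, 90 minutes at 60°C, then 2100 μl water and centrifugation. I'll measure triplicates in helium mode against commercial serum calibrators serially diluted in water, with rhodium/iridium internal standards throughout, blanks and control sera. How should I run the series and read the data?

I'll start with what touches the serum. Stoppers, separator gels, gloves and plastics can release zinc, and nitric acid extracts it from digestion tubes. The dilution is 25-fold, so serum zinc of roughly 600 µg/l becomes 24 µg/l, and an extra 2–3 µg/l would matter. Digestion blanks reveal contamination from acid, peroxide and vials, but miss the collection tube. With trace-element tubes, a collection blank and prompt separation without haemolysis, I expect this to be small.

Next I think about what the acid does besides digesting. It leaves about 5% nitric acid, which alters nebulisation and ionisation, while diluting calibrators in water also dilutes their salts and carbon. Rhodium corrects much of this, though imperfectly for light magnesium and hard-to-ionise zinc, and iridium is a poorer match. If the diluted calibrators undergo the same digestion, I expect a residual bias of roughly a few percent, visible in control sera and largely shared across visits. That would not overturn the copper or zinc trends.

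Finally, digestion at 60°C is incomplete, so could metals leave with the pellet? Acid this strong releases all three from proteins and keeps them dissolved, so I expect little loss.

I would go ahead, digesting calibrators, blanks and controls exactly like samples. I would keep each woman's visits in one batch in random order, with blanks and controls every ten or so samples. I would read magnesium-24, copper-63 and zinc-66 against rhodium, checking copper-65 for sodium-argon interference, and apply the 25-fold factor only if calibration doesn't already include it. With sampling time and fasting standardised, I expect copper to rise roughly 1.5- to 2-fold with caeruloplasmin, zinc to fall roughly 20–30%, and magnesium to fall slightly. I would read these within each woman against gestational reference ranges, because haemodilution and falling albumin lower concentrations without implying deficiency.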